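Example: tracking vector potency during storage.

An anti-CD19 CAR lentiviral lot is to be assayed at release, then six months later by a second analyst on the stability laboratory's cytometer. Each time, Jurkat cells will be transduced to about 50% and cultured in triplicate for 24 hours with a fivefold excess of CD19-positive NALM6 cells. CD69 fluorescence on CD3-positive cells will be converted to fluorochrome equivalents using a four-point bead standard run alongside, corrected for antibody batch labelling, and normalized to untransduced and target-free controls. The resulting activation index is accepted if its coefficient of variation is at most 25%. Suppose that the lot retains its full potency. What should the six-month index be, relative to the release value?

Besides the age of the vector, the two measurements differ in cytometer, analyst, antibody batch and cell cultures. Raw fluorescence could easily differ severalfold between instruments. However, the beads pass through the same optics as the cells, so conversion to fluorochrome equivalents removes the difference in scale. Antibody labelling, which the beads cannot report, is corrected separately, and any remaining common multiplier cancels against the same-day controls.

Additive background cancels less well. If the controls sat at one instrument's noise floor, a ratio could shift despite correct calibration. Moving the index by 25% would require a denominator change of roughly 20 to 33%. With settings that resolve basal CD69 staining and keep samples within the calibrated range, the residual should be smaller, and nothing given suggests a poorly performing detector.

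The cells are the other difference, since beads cannot correct for Jurkat responsiveness or CD19 density. Matching transduction at about 50% holds the responding fraction steady, while a fivefold target excess for 24 hours makes stimulation fairly insensitive to small counting and timing errors. Comparable passages should therefore add scatter without a predictable direction. Adjusting the dose to reach 50% could conceal lost titre, but this lot has by assumption lost none.

The six-month index should be approximately equal to the release value, a ratio near 1.0 within ordinary assay variation. A difference of roughly 10 to 25% in either direction would be unsurprising, although the 25% coefficient of variation is a precision criterion and not itself an equivalence limit.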